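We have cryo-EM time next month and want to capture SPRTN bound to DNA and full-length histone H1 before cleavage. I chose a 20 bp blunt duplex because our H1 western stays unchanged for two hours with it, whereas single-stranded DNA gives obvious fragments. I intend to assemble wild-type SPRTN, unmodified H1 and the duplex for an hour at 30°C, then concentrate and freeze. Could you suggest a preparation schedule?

Your schedule depends on how long H1 stays whole, and the western cannot tell you that. Short blunt duplexes do activate SPRTN in vitro, chiefly to take about 2 kDa off H1's C-terminus. The remaining nine-tenths or so still binds antibody and can run with intact H1. Your single-stranded control reveals only deeper cleavage, so you could unknowingly freeze a product complex. Measure the intact lifetime first.

1. This week, prepare H1 with one Cy5 on a cysteine at its last position, and remove free dye completely. Losing even the tip will then dim the full-length band.
2. Combine 2 µM SPRTN, 1 µM labeled H1 and 2.7 µM purified duplex in 150 mM NaCl at pH 7.4 and 30°C. Sample from zero to two hours. In parallel, omit DNA, omit enzyme, and substitute catalytically inactive SPRTN.
3. Resolve the samples by Tris-Tricine electrophoresis, leaving the front on the gel. Scan complete lanes before staining. A small peptide accumulating above the controls as the parent fades means that your duplex activates cleavage.
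4. Divide the parent's fluorescence by its zero-time value and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Early on, the fraction cut is approximately k(1 − P)t. Compare that loss with your total handling time, and track SPRTN autocleavage separately.
5. Next week, choose the assembly route. If clipping is appreciable, as I expect, use the inactive enzyme and confirm that it forms the complex. If wild type is essential, concentrate the components first, add DNA last, and freeze promptly.
6. Before making grids, rehearse the full preparation with tip-labeled H1 at the final concentrations and salt, since the rate may change. Quench an aliquot at the moment you would freeze.

Proceed when that aliquot retains its full-length fluorescence and shows no peptide above background. Do not describe the duplex as nonactivating on the strength of the blot.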